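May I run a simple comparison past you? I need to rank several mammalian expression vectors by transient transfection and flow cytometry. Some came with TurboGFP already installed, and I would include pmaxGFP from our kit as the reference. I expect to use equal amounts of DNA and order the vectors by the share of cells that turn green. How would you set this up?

Start by cloning one identical reporter insert into all of them, most conveniently the one from pmaxGFP. That GFP gives higher brightness and percent positive than TurboGFP in transiently transfected mammalian cells, so finishing behind your reference would not show that a vector expresses or enters cells less well. Transfect the rebuilt set together with pmaxGFP and a nonfluorescent plasmid. At 48 hours, gate intact cells and define positives against the nonfluorescent sample. Rank only the plasmids that share the insert, using the percentage of positives and their mean intensity.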